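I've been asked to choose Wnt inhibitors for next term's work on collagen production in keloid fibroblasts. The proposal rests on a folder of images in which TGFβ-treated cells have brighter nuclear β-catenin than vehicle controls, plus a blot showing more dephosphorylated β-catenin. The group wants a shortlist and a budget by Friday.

Before ordering, I need evidence that the pathway is on. TGFβ can increase β-catenin everywhere, dephosphorylated protein included, without driving Wnt transcription, so neither observation settles that.

I'll subtract each compartment's secondary-only background, divide every cell's nuclear mean by its cytoplasmic mean, and compare with vehicle within experiments. APC knockdown should show how far real activation lifts this ratio. If TGFβ leaves it unchanged or reduced, these images don't justify the purchase. Reports differ across labs, so I'll check AXIN2 in our own cells before committing the money.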